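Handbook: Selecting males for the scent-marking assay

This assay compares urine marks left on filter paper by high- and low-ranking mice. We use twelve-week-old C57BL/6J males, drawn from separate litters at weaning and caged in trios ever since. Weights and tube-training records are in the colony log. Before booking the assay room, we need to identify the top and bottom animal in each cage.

Go straight to ordinary tube testing.

1. Skip staged home-cage encounters. They are meant for individually housed strangers, whose ranks tend to drift when they meet only in the tube. These trios grew up together and already have relationships to measure.
2. Test all three pairs twice daily for at least a week and rank by wins, since a single contest can mislead.
3. Select animals once their order survives four successive round robins. Reports from different labs are inconsistent, so verify this in every cage.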